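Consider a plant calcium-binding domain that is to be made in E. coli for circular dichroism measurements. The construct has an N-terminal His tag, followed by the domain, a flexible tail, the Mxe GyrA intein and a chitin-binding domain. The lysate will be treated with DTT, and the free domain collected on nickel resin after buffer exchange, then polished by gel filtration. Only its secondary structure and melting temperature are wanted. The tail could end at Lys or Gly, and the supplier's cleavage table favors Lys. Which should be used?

The table is an adequate guide for this preparation. To see why, recall when it misleads. If the aim is a thioester for ligation, the fusion must survive until thiol is added. In flexible linkers, Lys, Arg and Gln junctions often lose about half to cleavage inside the cell, whereas the poorly rated Gly gives good yields. That pattern is known from one protein, and results differ between laboratories, so anyone preparing a thioester should pilot several junctions.

Here the product is simply the free domain, and it carries its own purification tag. A molecule released during growth binds nickel just as one released by DTT does. Neither needs a reactive end for circular dichroism, so early cleavage costs nothing. What matters is efficient release by the end of the treatment, which is what the table helps you choose.

Use the Lys junction. Express the fusion, cleave with DTT, exchange the buffer, and purify by nickel affinity and gel filtration, confirming the product's size on a gel as usual.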